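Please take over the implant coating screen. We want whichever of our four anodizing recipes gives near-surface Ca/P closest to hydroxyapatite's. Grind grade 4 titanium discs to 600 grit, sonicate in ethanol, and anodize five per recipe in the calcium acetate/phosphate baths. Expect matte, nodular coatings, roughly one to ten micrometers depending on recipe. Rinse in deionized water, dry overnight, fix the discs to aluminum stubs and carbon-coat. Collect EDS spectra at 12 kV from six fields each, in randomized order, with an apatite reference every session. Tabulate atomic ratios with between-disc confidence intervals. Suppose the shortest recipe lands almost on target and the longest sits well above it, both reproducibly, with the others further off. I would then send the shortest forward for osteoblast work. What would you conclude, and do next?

Picture the X-rays leaving one of these coatings. At 12 kV we excite roughly the outer micrometer, so the beam may reach metal beneath the thinnest film. Extra titanium largely cancels out of Ca/P, although it can disturb the matrix correction somewhat. Carbon coating should control charging, and the calcium, phosphorus and titanium main lines are adequately separated.

The escape path is more troubling. Phosphorus emits at about 2.0 keV and calcium at 3.7 keV, so phosphorus X-rays are absorbed several times more strongly in titanium oxide. The software corrects for this assuming a flat surface. On our nodules, X-rays from hollows and slopes facing away from the detector cross extra material and preferentially lose phosphorus signal. Favorable slopes need not cancel that loss. As a rough estimate, the ratio could shift by ten percent or more on coarse relief.

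Now we notice that longer anodizing generally grows coarser nodules as well as thicker coatings, so this error can follow the recipe. The longest could read high while actually lying near 1.67, and the shortest could read on target while being calcium deficient. Longer treatment can also really incorporate more calcium, but these spectra would not clearly separate the explanations. Six fields and tight intervals simply reproduce each texture's bias, and the apatite reference checks the instrument without sharing that texture.

I would treat the ranking as provisional and make one addition before osteoblast work. We should embed discs from all four recipes, prepare flat, ion-polished cross-sections, and remeasure the outer coating against polished apatite, lowering the voltage enough to keep the excited volume mostly inside the thinnest film. If the shortest remains closest, we send it forward, and otherwise we follow the new ranking. I am confident that topography is a real risk, but unsure whether it is large enough to change the winner.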